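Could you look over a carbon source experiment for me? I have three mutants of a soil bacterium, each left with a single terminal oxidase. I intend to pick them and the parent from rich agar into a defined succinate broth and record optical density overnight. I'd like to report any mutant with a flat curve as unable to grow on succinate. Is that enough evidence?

Your cells will change medium at the very moment the test begins, and that can matter for an oxidase mutant. A Bordetella bronchiseptica strain left with only Cta1 can give no growth in Stainer-Scholte broth straight from Bordet-Gengou blood agar. After a passage on Stainer-Scholte agar it takes off, and established cultures shaken in air roughly keep pace with wild type. Your organism may behave similarly, so follow up each flat curve.

Make plates of your succinate medium, and streak the mutant and parent on these and on rich agar. Wash the cells from each source, then set up triplicate broths at a low and a high density, matched across strains and plates. Confirm the match by colony counts, since equal turbidity need not mean equal numbers of live cells. Read growth for 72 hours.

Should washing or extra cells restore growth, revise your inoculum. Should growth come only from succinate plates, put all four strains through that step. Report a growth defect on succinate if the mutant still fails while the parent grows.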